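Can an antibody work and still score zero? It can if your test demands 50% inhibition of a virus and the antibody levels off at 35%. No higher dose will get it over the line, so every strain that behaves this way is labelled resistant. A threshold designed for strong responses misses the same kind of case every time.

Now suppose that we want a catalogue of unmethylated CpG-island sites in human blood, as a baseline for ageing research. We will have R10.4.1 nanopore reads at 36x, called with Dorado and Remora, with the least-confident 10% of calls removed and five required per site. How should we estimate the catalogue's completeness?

Once again, entry depends on a score that certain true cases may seldom reach. Think of sites as strains, confidence as inhibition, and depth as dose. If we assume that calls fail at random, we predict under 1% extra loss and declare the catalogue nearly complete.

Yet this filter can take about 10% of island sites below five calls, probably because they are ambiguous on nearly every molecule. And although no analogy could tell you this, the missing sites appear to be chiefly unmethylated, the very ones we want.

That estimate is thinly supported, so measure your own. Keep each site's total calls, N, and passing calls, V. Count sites with N at least five and V below five, and divide by all sites in that context. Do so for islands, promoters and GC bins, and report sites with N below five as a separate loss.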